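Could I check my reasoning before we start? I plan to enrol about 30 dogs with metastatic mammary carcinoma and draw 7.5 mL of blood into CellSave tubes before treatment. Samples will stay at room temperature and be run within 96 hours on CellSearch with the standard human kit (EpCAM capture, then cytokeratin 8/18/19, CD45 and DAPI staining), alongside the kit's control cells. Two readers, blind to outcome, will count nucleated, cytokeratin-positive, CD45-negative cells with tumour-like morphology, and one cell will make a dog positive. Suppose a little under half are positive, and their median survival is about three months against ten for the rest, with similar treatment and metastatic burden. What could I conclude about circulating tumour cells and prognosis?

It helps to follow a tumour cell from the vein to your count. Shedding is uneven and many cells lodge in capillaries, so 7.5 mL can miss them. Those you collect should hold up in CellSave for 96 hours. At capture, cells with little EpCAM, or that bind the human antibody weakly, stay behind. At staining and review, cytokeratin-poor or damaged cells drop out. The kit's control cells are human, so they check the run without measuring canine recovery. These losses could be substantial, but they mainly put dogs with circulating cells into your negative group. That would tend to shrink a survival difference, and is unlikely to create one of seven months.

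The opposite concern is that normal dog cells get counted. Some leukocytes always carry through the magnetic step, and the human CD45 antibody may label them poorly, which matters when one cell makes a dog positive. However, a leukocyte would still need convincing cytoplasmic cytokeratin staining and tumour-like morphology to pass your readers. To explain your result, such mistakes would have to account for many of the positives and also concentrate in dogs that die early. Cancer-related inflammation could conceivably do that, but the remaining criteria make it unlikely, and having over half the dogs at zero argues against a pervasive background. A few healthy dogs would usefully document specificity, though I wouldn't expect them to overturn the finding.

Your reasoning holds. You could conclude that, in dogs with metastatic mammary carcinoma, detecting at least one CellSearch-defined circulating tumour cell per 7.5 mL before treatment is associated with shorter survival, about three months against ten, with no evident explanation in treatment or metastatic burden. With 30 dogs the size of that effect will be approximate, and a negative result means that no cells were detected by this assay, although some may be circulating.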